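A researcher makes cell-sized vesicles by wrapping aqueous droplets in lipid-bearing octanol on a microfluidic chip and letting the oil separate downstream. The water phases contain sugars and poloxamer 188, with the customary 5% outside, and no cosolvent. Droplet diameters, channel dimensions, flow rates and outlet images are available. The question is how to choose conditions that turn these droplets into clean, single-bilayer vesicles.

Each droplet has three possible fates. It sheds its oil and survives, it ruptures, or it stalls with an oil cap. The first two both release oil, and bilayers show poorly in brightfield, so apparent separation cannot establish success. It follows that you must label the membrane, enclose a dye and count filled vesicles in a trial batch.

Rupture comes first because no later step can undo it. When glycerol is absent, 5% poloxamer can tear vesicles during dewetting, possibly through gradients in interfacial tension. Experience spans near-total failure to consistently intact vesicles, with no tested explanation. Change the recipe if your own batch shows few vesicles amid free oil and escaped dye. Try 0.1% w/v poloxamer in 0.5 M glucose outside, and 0.02% in 0.5 M sucrose inside.

Survivors must then finish separating. The numbers here reflect one setup with droplets near 16 µm and are starting points.

Separation depends on lipid supply and charge, which trade off: roughly 15 mg/mL suffices at 67% DOPG, against 35 mg/mL at 33%. Thus 25 mg/mL at 2:1 DOPG:DOPC leaves a margin.

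It also benefits from confinement and slow flow. For droplet diameter d, choose height h = d/1.2. For width w and total flow Q, speed is v = Q/(wh). Hold v near 1 mm/s, which means higher throughput requires greater width. If the whole stream converts by distance x, dewetting takes x/v, usually 10 seconds or less. A 30 mm channel provides a comfortable 30 seconds.

Remaining caps may detach at 2,000 × g for one minute. Spinning widens the size distribution and hard spins fragment vesicles, so increase lipid or charge first.

Around 100 mM salt, DOPC/DOPG may stall despite spinning. In that case, try a POPC-based mixture with about 20% cholesterol and 30% anionic lipid, replacing about 60% of the POPC, never all, with DPPC, and centrifuge.

Finally, retention does not prove a single bilayer, so compare calcein release with and without α-hemolysin.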